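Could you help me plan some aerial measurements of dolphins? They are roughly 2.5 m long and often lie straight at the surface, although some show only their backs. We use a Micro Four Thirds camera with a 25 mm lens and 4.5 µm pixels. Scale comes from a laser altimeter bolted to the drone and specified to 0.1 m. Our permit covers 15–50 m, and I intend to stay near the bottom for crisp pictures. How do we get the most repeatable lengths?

Plan on about 45 m. Length is pixel count × pixel pitch × height / focal length, so a 2% height error gives a 2% length error. Aircraft tilt and faulty readings over water can leave you with an effective error of 0.3–0.4 m, several times the specification. Low down, that outweighs marking and posture errors for a straight animal. Expect lengths from 40–50 m to be two to three times as precise as those from about 16 m, with little change in mean accuracy.

That ratio rests on few animals, and height error is the inferred cause, so establish your own figure.

1. Photograph a floating target of known length, close to dolphin size, at several heights, making separate hovers at each. Calibrate the lens, correct your fixed laser for tilt, and smooth spurious values from its log.

2. For each height, calculate the mean and standard deviation of (measured − true) / true.

3. Mark the same images repeatedly to obtain the marking error k in pixels.

4. Fit CV² = (s/H)² + (kpH/(fL))² + c². CV is the relative standard deviation, H is height, p is pixel pitch in your recording mode, f is focal length and L is target length, with all lengths in metres. Let the data determine the effective height error s and the height-independent variation c.

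5. Fly near H = √(Lfs/(kp)), within your permit and the heights tested. With k = 2 and s = 0.35 m, your equipment gives 49 m. Using the specification would put you at only 26 m. A wider lens, smaller animals or better altimetry would lower the optimum.

6. Make fresh flights to check bias, spread and landmark visibility.

For animals showing only their backs, height helps less clearly, because arching and indistinct landmarks add error. Measure from blowhole to dorsal fin and convert with a regression suited to your population, since a fixed ratio can overestimate length more.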